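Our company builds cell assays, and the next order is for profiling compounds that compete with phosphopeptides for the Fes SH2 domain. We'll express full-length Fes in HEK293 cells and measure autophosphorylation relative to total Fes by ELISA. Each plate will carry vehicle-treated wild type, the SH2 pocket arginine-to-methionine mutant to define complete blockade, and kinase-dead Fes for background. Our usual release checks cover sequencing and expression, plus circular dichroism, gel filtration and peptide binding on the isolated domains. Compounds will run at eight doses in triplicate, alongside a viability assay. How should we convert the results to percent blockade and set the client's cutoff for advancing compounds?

The natural conversion sets wild type at zero and the pocket mutant at 100 percent, but that assumes a mutated pocket behaves like an occupied one. In Fes, the SH2 domain packs against the kinase domain and helps hold it active. The mutant could therefore lose autophosphorylation because it cannot bind phosphopeptides, or because the substitution disturbs that contact. Your release checks should exclude a wrong sequence, poor expression and gross misfolding, but isolated domains cannot report on the coupling in full-length protein.

A compound could fill the pocket while preserving or even stabilizing the active arrangement. It would then plateau well short of the mutant despite complete occupancy, and a 50 percent cutoff could discard it. I can't tell how large that gap will be. Conversely, a compound that inhibits the ATP site could match the mutant without touching the SH2 domain. Normalizing to total Fes and checking viability handle protein loss and toxicity, but eight doses in triplicate would not resolve either ambiguity about mechanism.

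Before fixing a cutoff, calibrate against an occupied pocket in wild-type Fes. Deliver a phosphatase-resistant competing peptide at increasing doses beside a nonbinding version, confirming engagement in cells with, for example, a BRET assay between Fes and a phosphorylated partner. If autophosphorylation falls to a clear plateau, calculate blockade as 100 times the compound's drop from vehicle divided by the peptide's maximal drop, and provisionally advance compounds reaching 50 percent at nontoxic doses. If it barely falls, rank compounds on the engagement assay instead. Counterscreen hits against the Fes kinase domain alone to remove catalytic inhibitors. Until that calibration is done, give the client percent inhibition of autophosphorylation over the kinase-dead background, with the mutant shown only as a reference.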